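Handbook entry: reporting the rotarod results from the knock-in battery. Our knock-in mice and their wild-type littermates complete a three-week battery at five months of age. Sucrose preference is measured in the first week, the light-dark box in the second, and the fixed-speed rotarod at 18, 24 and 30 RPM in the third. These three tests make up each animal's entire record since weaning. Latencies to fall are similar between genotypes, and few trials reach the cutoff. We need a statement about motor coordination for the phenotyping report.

1. Read each animal's record for earlier motor tests, because this decides what similar latencies can mean. Mice that have been on a rod before, even on another protocol or months earlier, may have learned enough to make up for poor coordination. Here the only earlier tests are sucrose preference and the light-dark box, and neither gives practice at balancing or keeping pace with a moving surface. These mice were naive to the rod, so the standard analysis applies.

2. Plot latency by speed, trial and sex before averaging. This is routine for any rotarod data, since a difference that is brief or limited to one sex can disappear in a pooled mean.

3. Fit the usual repeated-measures model, with genotype and sex as between-animal factors and speed as a within-animal factor. Treat the mouse as the experimental unit, because trials from one animal are not independent. Few trials reached the cutoff, so the time limit is unlikely to be squeezing the groups together.

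4. Give the genotype difference in seconds with its 95% confidence interval. The interval tells the reader how large a deficit is still compatible with the data, which a P value alone cannot do.

5. State the finding directly. If the plots and the model agree, and the interval is reasonably narrow, write: "In five-month-old mice with no previous motor testing, fixed-speed latencies did not differ detectably between genotypes, supporting preserved coordination on this task." There is no reason to add a caveat about earlier training, breed another cohort or introduce a second motor task, because the comparison was already made on an unfamiliar apparatus.

6. List the order of the battery in the methods, and enter the rod trials and dates in the colony records. The order shows readers that the animals were naive, and the entry will be needed if anyone tests them again.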